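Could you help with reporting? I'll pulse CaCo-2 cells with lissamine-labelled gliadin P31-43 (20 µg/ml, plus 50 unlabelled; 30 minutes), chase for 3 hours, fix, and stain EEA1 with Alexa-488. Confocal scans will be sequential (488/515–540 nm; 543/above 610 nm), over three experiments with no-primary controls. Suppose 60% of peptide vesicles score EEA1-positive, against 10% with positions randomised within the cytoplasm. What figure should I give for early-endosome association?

If my figure proved wrong despite clean controls, where would the error have entered? I first think of lissamine appearing in the green channel. The 488 nm line excites it weakly, but it emits almost nothing at 515–540 nm, and Alexa-488 contributes essentially nothing above 610 nm under 543 nm excitation. The no-primary samples would also expose such leakage, so I can dismiss it.

Those controls can't tell me whether the dye is still attached to peptide. However, proline-rich P31-43 resists proteolysis and the sulfonamide linkage is stable, so extensive conversion to free dye within three hours seems unlikely.

Randomisation could also understate chance overlap if both kinds of vesicle crowd near the nucleus. Yet chance overlap would have to rise sixfold to explain the result, and even doubling it to 20% would leave a corrected association of 50%.

I would report that 60% of peptide-containing vesicles were EEA1-positive after the three-hour chase, against 10% expected by chance. For a single chance-corrected figure, I would give about 56%, calculated as (60 − 10)/(100 − 10), and state that it refers to vesicles rather than total peptide.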